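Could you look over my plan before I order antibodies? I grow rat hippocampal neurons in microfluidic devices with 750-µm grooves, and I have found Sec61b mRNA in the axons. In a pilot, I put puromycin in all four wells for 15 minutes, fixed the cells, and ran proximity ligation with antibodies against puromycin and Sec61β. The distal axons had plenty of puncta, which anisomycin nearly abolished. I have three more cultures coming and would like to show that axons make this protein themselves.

Change where you put the puromycin: for the main measurement, it must go only into the axonal compartment.

Puromycin given to cell bodies alone can produce axonal puncta across grooves like yours within 15 minutes. That journey requires just 0.83 µm/s, which fast transport can manage, and cell bodies make so much protein that a small exported share could matter. Anisomycin applied everywhere silences both possible sources. Your pilot therefore shows new Sec61β in axons, with its origin unresolved.

Set up sister devices from each culture. Always keep the treated compartment at the lower fluid volume so that flow opposes leakage, use identical pulses, and fix immediately.

1. Give puromycin only to axons, and call their puncta density A.
2. Image the cell bodies in those same devices. They should be virtually blank; otherwise, isolation has failed.
3. In other devices, give puromycin only to the somatic side and image both compartments. Somatic puncta confirm labelling, and the axonal density, S, measures crossover.
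4. Pretreat axons with anisomycin before axonal puromycin to obtain the background, B.
5. Apply Sec61b siRNA only to axons for about 24 hours before labelling them. Specific puncta should decrease.

Count puncta per tubulin-positive axonal area at matched distances from the grooves, treating cultures as your replicates. Local synthesis is supported if A exceeds B with unlabelled cell bodies, and more strongly if A also exceeds S.

Use (S − B)/(A − B) as a rough guide to how much crossover matters. If it is large, shorten the pulse and measure again. Do not subtract S from A, since the cell bodies were unlabelled when you measured A.

Evidence for crossover is limited and its mechanism is unknown, so you need your own S for this target. Also avoid calling individual puncta translation sites, because labelled chains leave the ribosome.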